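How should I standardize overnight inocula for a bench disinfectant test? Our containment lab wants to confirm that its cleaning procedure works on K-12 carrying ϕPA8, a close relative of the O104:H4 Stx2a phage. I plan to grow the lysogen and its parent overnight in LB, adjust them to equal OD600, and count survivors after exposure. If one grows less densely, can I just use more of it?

Find out why it is thin first. Some K-12 lysogens in this group grow well in LB and then crash, finishing near 10–30% of the parent's OD, most likely because the prophage induces. You could be disinfecting the remains of a collapsed culture.

Record triplicate 24-hour curves for both strains. Use qPCR to compare the stx2a-to-gapA ratio at the end with that in the exponential starter. If OD drops and the ratio climbs thousands-fold, lysis is probable. Keep your overnight protocol if the lysogen holds up like its parent. Otherwise, prepare both inocula from exponential cultures.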